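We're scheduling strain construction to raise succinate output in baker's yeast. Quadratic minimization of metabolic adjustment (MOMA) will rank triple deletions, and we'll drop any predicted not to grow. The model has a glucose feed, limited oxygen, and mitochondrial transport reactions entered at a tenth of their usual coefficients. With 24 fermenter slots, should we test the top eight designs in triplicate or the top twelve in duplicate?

Either allocation relies on a ranking obtained by summing terms of arbitrary size. When a selection rule has accidental weights, the shortlist inherits them, and replication can't recover candidates that were never tested.

Your transport reactions carry tenfold inflated fluxes, so changing them incurs a hundredfold penalty. The solver will favour leaving mitochondrial traffic alone and rerouting elsewhere, which bears directly on succinate. Growth can be pushed either way, particularly with several deletions, so good designs could be dropped as lethal.

Recompute before booking. MOMA, like total-flux minimization, depends on how each equation is scaled, and measuring change in metabolite turnover removes this. Split reversible reactions in the model and reference, then minimize the summed absolute changes in each intracellular metabolite's total production. Because you need a particular flux, succinate export, also break ties: hold that optimum and minimize the summed absolute relative flux changes, omitting reactions with zero reference flux. Check that simultaneous forward and backward flow isn't faking turnover. Then take eight designs from the new ranking in triplicate, or twelve in duplicate if their predicted outputs are close.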